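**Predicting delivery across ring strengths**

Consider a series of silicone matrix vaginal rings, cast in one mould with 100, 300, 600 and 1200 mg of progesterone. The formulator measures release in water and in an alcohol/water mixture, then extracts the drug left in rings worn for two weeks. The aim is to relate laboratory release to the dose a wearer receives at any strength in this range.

Drug must dissolve in vaginal fluid before it is absorbed. With under a millilitre available, progesterone can apparently reach saturation despite steady uptake. Above a threshold, added loading raises sink release but scarcely changes the delivered dose. Square-root scaling across a fourfold increase on this plateau would overestimate delivery about twofold.

Superimposed curves in water suggest a plateau. Because closed vessels can saturate independently, confirmation requires similar losses from at least two worn loadings that retain most of their drug.

To construct the correlation, fit each sink profile as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0, fast pool A and slow pool B total the loading. Replace the rates with α/(1 + γ) and β/(1 + γ). Solve for γ so that release at day 14 equals initial content minus mean residual content. Each loading requires its own γ, since a universal value cannot flatten delivery. Intermediate strengths take interpolated values.

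Experience with this procedure is limited. Verify it on a withheld loading, and recalibrate whenever the drug, polymer or dimensions change.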